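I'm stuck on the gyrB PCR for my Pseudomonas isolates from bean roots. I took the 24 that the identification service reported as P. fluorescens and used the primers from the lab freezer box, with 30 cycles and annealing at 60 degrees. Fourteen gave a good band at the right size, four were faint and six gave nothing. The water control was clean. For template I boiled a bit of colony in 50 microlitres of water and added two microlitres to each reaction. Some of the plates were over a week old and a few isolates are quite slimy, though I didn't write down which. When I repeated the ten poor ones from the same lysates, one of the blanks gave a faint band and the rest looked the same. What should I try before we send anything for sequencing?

My best bet is inhibition from the lysates, since slime and too many cells both spoil colony PCR. Try the ten at 1:10 and 1:100, and restreak them now. From overnight plates, boil a barely visible speck in 100 microlitres for ten minutes, spin hard and use one microlitre of supernatant.

Run a 16S PCR on the same templates, with a good isolate as your positive control. If dilution rescues the band, it was inhibition. If both PCRs fail even from fresh growth, use a DNA extraction kit.

If 16S works but gyrB doesn't, suspect primer mismatch, because isolates reported as P. fluorescens span many species. Try an annealing gradient from 52 to 60 degrees with 35 cycles, adding 3 to 5 per cent DMSO for the GC-rich template. Check which primers those are, too, as degenerate ones often need 0.5 to 1 micromolar, and tailed ones have separate sequencing primers.

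For persistent failures, switch to published Pseudomonas rpoD primers and sequence the 16S product to confirm the genus. You'll need the same gene from all 24 if you want a single tree.

The fourteen good products can be cleaned up and sequenced. Send a couple first to confirm that the primers really give gyrB.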